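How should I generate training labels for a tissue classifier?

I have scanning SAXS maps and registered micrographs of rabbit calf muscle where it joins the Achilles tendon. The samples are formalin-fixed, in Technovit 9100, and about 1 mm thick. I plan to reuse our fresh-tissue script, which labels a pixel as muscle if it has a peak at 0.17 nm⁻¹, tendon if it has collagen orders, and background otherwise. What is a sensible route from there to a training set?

That script could label nearly your whole specimen as background. In Technovit 9100, collagen orders can be lost completely, however tough the tissue is. The two myofibril peaks can persist, but broadened and at about 1.4 times their fresh q. Both of your rules would then fail, and the classifier would learn their errors.

Rebuild the muscle rule first. Divide your fresh positions by 0.7, which puts the starts around 0.25 and 0.43 nm⁻¹. Adjust them using summed equatorial sectors, and fit each pixel with a background and two Gaussians whose centres and widths have plenty of freedom. Real lattice peaks should lie perpendicular to the fibres, with positions in a ratio close to √3.

Next, pool meridional profiles from unmistakable tendon and inspect q = 2πn/D for D of 64–67 nm. If nothing is there, draw tendon and empty resin labels from the micrographs. The tendon still contains collagen.

This behaviour is not well established across tissues, so verify it on one block against unprocessed rabbit tissue before labelling everything.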